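An immunologist would naturally assume that dendritic cells depleted of Sec22b have lost only a delivery route from the endoplasmic reticulum, since the usual organelle markers look normal. Yet endosomes holding the enzyme IRAP can nearly vanish too, possibly through misrouting, and their loss may contribute to poor antigen presentation.

Checking that the intended change happened does not show that everything else survived.

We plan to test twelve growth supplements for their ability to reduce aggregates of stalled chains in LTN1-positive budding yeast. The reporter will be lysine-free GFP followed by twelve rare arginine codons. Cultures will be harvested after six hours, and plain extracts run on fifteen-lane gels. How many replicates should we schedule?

Our reporter also carries a deliberate defect, and whatever supplied the deleted function may have supported others. Lysine removal stands in for the knockdown, and carrier abundance for the overlooked endosomes. Rqc2's alanine-threonine tails will appear, reassuring us that the chains escape Ltn1. But lysine-free GFP accumulates poorly, perhaps because it misfolds, and this construct shows no aggregates in plain extracts. We could discard every supplement for failing to lower a signal that was never there, however many replicates we ran.

Secure that signal before booking the series.

1. Switch to HA-tagged Protein A ZZ, which tolerates having all its lysines changed to arginine. Keep the tag and junctions lysine-free.
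2. Follow it with a hammerhead ribozyme and in-frame GFP, with no intervening stop. Keep this combination, as the stall may matter too.
3. Check that stop-codon controls with and without lysines give similar bands.
4. Clear lysates at about 1,000 g for five minutes, and blot the stack as well.
5. Confirm aggregates in unsupplemented cultures, and set the replicate number from their variation.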